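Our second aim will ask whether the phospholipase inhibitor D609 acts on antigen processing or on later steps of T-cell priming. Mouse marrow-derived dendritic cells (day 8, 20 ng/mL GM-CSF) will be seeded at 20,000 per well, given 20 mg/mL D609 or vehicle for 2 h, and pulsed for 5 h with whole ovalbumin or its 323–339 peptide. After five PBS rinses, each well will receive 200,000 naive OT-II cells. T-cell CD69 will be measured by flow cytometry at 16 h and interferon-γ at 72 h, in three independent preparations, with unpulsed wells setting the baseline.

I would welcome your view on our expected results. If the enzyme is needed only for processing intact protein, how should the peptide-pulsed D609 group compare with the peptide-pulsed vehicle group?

At the stated dose, the peptide-pulsed D609 group will probably fall far below the vehicle group, with CD69 and interferon-γ near the unpulsed baseline, even if the enzyme is needed only for processing.

The logic of the comparison is sound. The 323–339 peptide can load onto surface MHC class II without processing, so a selective processing block should spare the peptide response while reducing the response to whole ovalbumin. That prediction, however, requires the dendritic cells to survive treatment.

D609, as its potassium salt, has a molecular weight of about 266, so 20 mg/mL is roughly 75 mM. Usual cell culture concentrations are tens of micrograms per millilitre, several hundred to a thousand times lower. Two hours in this much amphiphilic xanthate, which also adds roughly 150 mOsm/L to the medium, is very likely to kill most of the cells. The five rinses will limit drug carry-over to the T cells, but they cannot reverse that damage, and they will remove dead and detached dendritic cells. Few functional presenting cells would remain for either antigen. Loss of the peptide response could then be misread as evidence that the enzyme acts at a later step of priming. Unpulsed wells would not expose the problem, and all three preparations would reproduce it.

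Please check whether 20 µg/mL, about 75 µM, was intended. Then titrate around that concentration, measuring dendritic cell viability, recovered numbers, and surface MHC class II and CD86 after the full treatment and rinses. Include a peptide titration so that a saturating dose does not conceal a partial defect. At a concentration that leaves the cells healthy, a processing-only role predicts similar peptide responses with D609 and vehicle, alongside a reduced response to whole ovalbumin.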